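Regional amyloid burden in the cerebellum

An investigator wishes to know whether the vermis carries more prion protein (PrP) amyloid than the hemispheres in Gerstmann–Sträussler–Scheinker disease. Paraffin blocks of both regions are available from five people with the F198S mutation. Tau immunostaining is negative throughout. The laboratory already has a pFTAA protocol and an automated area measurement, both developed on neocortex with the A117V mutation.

Validation does not transfer between variants. In F198S cerebellum, pFTAA and HS-84 can fail to label genuine cores and instead mark a surrounding zone, probably amyloid-β (Aβ). Negative tau staining does not make that signal PrP. Since whole plaques cover roughly twenty times the area of their cores, the automated total may be too high or too low, depending on Aβ load.

Thioflavin S is therefore the default. For each person and region, stain serial sections with thioflavin S, pFTAA, a mid-region PrP antibody and an Aβ antibody. Omit formic acid retrieval from the dye sections, and include A117V cortex as a positive control.

Define cores by thioflavin and PrP positivity, independently of pFTAA. Compare the masks with both immunostains and remove Aβ rims, which thioflavin also labels. Amyloid load equals 100 × confirmed core area / sampled tissue area. Report total PrP area separately, as it includes diffuse deposits.

The evidence for this dye behaviour is limited and qualitative. Score cores and rims separately in each case, and test any rims by Aβ double labelling.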